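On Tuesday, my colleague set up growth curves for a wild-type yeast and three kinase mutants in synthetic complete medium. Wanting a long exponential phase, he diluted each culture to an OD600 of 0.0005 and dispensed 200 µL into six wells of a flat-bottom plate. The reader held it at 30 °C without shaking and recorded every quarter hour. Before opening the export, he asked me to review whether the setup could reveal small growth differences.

Most people would first count the founders. A thousand cells per well give a sampling error of 1/√1000, or about 3%, which seems to promise closely matching curves.

That calculation covers only how many cells arrive. Unshaken yeast sink and divide where they land, so an inoculum this sparse produces scattered microcolonies. The reader sees just part of each floor, and equally populated wells can give different curves. A small apparent growth defect could reflect colony placement.

I recommend that he look under the plate for discrete colonies, then repeat the run with the aim of growing a continuous lawn. He should start log-phase cells near OD600 0.01, based on a standard spectrophotometer reading. He should keep the 200 µL volume, since smaller volumes encourage mounds, and leave shaking off, since simple agitation can clump cells.

Those settings come from one laboratory's experience, so he should first try 0.005, 0.01 and 0.02 in at least four wells each. The density to adopt is the lowest that gives both overlapping curves and evenly covered floors after about a day.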